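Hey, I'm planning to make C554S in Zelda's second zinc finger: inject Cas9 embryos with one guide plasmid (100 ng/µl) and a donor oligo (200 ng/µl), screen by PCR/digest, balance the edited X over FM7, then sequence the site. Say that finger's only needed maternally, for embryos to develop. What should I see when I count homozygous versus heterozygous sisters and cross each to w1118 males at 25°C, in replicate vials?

Editing and balancing works most simply when the mutation leaves the founder's germline able to produce offspring and its carriers able to breed. With a maternal-effect allele, a female founder's germ cells could be edited on both copies and give eggs that die. That could lower recovery, but founders are mosaic, and males can transmit the edited X to their daughters. Once you have a balanced line, it won't affect your result, because heterozygous mothers supply normal Zelda and mutant males should be viable and fertile.

The method also assumes that the phenotype comes from your edit. FM7 preserves the whole edited X, including any off-target lesion, and sequencing the site won't reveal those. However, a passenger would have to cause lethality or female sterility to mislead you, which is unlikely with one well-chosen guide. Agreement between independent lines would largely settle it.

You might also wonder whether the wild-type X from the w1118 father could rescue the daughters. Zelda is needed to start zygotic transcription, so that copy comes on too late to replace a maternal requirement.

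Cross C554S/FM7 females to C554S/Y males. You should get homozygous daughters, with normal-shaped eyes, and Bar-eyed heterozygous sisters at about 1:1, perhaps with a slight excess of homozygotes because the balancer carries a small cost. Both classes had a heterozygous mother, so both develop normally.

When you cross virgins of each class to w1118 males at 25°C, the heterozygotes should give plenty of larvae and adults. The homozygotes should mate and lay eggs, but few or none will hatch, whatever the embryo's sex, leaving essentially no adult offspring. Check for eggs and score hatching after about 36 to 48 hours, since that distinguishes maternal-effect lethality from failure to lay. Keep the stock over FM7.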